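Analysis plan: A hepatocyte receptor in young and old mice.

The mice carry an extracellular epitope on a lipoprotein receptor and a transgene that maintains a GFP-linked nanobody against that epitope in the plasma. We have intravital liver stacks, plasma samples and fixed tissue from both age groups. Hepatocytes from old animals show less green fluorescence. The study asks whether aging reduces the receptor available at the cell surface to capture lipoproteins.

The primary analysis will locate the signal in young animals. Circulating nanobody accompanies the receptor into hepatocytes, where constant replenishment can sustain a large fluorescent pool despite degradation. Whole-cell brightness may therefore mainly record earlier uptake, and slower endocytosis alone could explain the dimming.

We will segment the cell border and interior puncta, subtract background, and calculate the internal fraction as interior fluorescence divided by total fluorescence. Rab7 and AP-2 staining will help classify puncta near the border. Internal dominance has little direct evidence behind it and will not be presumed for liver.

Total intensity and puncta density will then be compared separately between ages, with the mouse as the replicate. If the internal fraction exceeds one half and both measures decline, reduced uptake will be the leading hypothesis. If signal lies mostly at the membrane, brightness will be a more reasonable guide to surface abundance.

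Plasma nanobody and total receptor will be assayed as alternative causes. We will conclude that surface receptor has fallen only after confirmation by cold labeling of fresh hepatocytes.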